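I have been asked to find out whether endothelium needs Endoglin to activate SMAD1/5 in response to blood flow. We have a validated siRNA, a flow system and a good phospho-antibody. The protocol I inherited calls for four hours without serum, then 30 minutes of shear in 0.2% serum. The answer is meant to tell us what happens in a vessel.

Cells in vessels have plenty of BMP9, but 0.2% serum supplies only about 1–30 pg/mL, below ALK1's half-maximal level of roughly 50 pg/mL. That shortage could make a ligand-capturing co-receptor look essential. My main comparison will therefore use unstarved control and knockdown cells in 20% serum, static and sheared, at 30 minutes and 24 hours. The early defect should disappear, and later the knockdown may actually raise pSMAD1/5. Those expectations rest on cultured HUVECs alone. I will claim a requirement only if the defect persists in rich medium.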